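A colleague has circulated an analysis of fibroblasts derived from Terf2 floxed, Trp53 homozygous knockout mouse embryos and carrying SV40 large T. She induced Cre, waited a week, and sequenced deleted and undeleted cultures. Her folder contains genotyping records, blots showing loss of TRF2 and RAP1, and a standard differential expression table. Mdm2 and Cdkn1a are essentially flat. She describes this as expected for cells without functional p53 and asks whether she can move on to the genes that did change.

Her reading is sound, and she can proceed.

Assuming that p53 is inactive causes trouble when large T is the only thing holding it back. Such mouse fibroblasts keep the gene, and prolonged telomere uncapping can still induce p53 targets. Her cells, however, came from embryos with both Trp53 copies knocked out. No amount of damage can activate a protein that the cells cannot make, so flat targets are the appropriate expectation.

The remaining work is routine.

1. State the genotype in the methods and cite the existing records. Attribute the absent p53 response to the knockout, so readers understand which cells the conclusion covers.
2. Show the TRF2 and RAP1 blots beside the expression results. They establish that the deletion worked, which the p53 targets cannot report in this line.
3. Inspect library quality and replicate clustering, and include batch in the model if the cultures were prepared in separate rounds.
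4. Keep the comparison of deleted against undeleted cultures, and report fold changes with adjusted p values.
5. Rank all tested genes and run the usual pathway enrichment. There is no reason to predict a coordinated p53 response or to troubleshoot its absence. An occasional member of the p53 set may move because these genes also have other regulators.
6. Validate the changes she intends to pursue by quantitative PCR in independently treated cultures.
7. Describe those changes as responses to TRF2 loss that can occur without p53. Their size and breadth could differ in cells that have it.

If the deleted cultures also grow poorly, that would not contradict her interpretation, since fused chromosomes can obstruct division without any help from p53. Her sentence about Mdm2 and Cdkn1a can stay, and she needs no additional experiment to justify it.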